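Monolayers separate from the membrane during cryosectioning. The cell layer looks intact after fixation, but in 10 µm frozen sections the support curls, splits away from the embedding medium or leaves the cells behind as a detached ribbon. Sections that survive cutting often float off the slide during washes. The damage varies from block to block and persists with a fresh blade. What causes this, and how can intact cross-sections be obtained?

The likeliest cause is a mechanical mismatch. The plastic membrane is tougher than the cells and bonds poorly to OCT, so the blade pulls the layers apart. Uneven infiltration, residual liquid and differences in orientation would explain the variation between blocks. Plastic also sticks poorly to glass, which encourages sections to lift.

Improve the embedding first. After fixation, take the intact insert through 15% sucrose for an hour or two and 30% overnight at 4 °C. Follow with equal parts 30% sucrose and OCT for two hours, then pure OCT for 30 to 60 minutes. Cut out the membrane with a scalpel, slice it into strips 2 to 3 mm wide without bending it, and embed them on edge in fresh, bubble-free OCT. Freeze in isopentane chilled on dry ice.

Let the block equilibrate in the cryostat for 30 minutes, starting near −20 °C. Orient the membrane nearly perpendicular to the blade edge, so that the cut travels along the strip from one end. Cut slowly with the anti-roll plate, and try 14 to 16 µm if splitting continues. Go a few degrees warmer if sections shatter, or colder if they compress.

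Collect on fresh charged or gelatin-coated slides and dry for one to two hours at room temperature. Stain them flat inside a hydrophobic ring, exchanging drops by pipette with minimal detergent.

Inspect a few sections before washing to locate any remaining problem. Gaps beside the membrane suggest poor infiltration, damage that changes when you rotate the block implicates cutting direction, and intact sections lost later need better adhesion.

If it still fails, use cryosection tape transfer. Paraffin usually preserves cross-sections better but often needs antigen retrieval, while resin gives the best morphology. If you only need marker localisation, stain a flat piece and take confocal side views.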